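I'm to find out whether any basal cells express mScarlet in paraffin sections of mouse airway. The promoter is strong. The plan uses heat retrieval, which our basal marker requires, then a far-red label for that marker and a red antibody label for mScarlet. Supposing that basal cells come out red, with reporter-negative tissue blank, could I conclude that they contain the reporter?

We're treating the protein's own light as gone, and abundant things often leave a detectable remainder. Even ubiquitin's fragile bond to cysteine can survive boiling well enough for mass spectrometry. Strong mScarlet can similarly outlast embedding, although labs disagree, and anyone relying on that should test it.

But to mislead me, leftover fluorescence would have to mean something different from the antibody signal. Both mean that mScarlet is there, and I'm not measuring amounts or judging the antibody. Nor would a direct look spare me the staining, since I need the marker anyway. So yes, I could conclude that. I'll stain as planned and score the double-labelled cells.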